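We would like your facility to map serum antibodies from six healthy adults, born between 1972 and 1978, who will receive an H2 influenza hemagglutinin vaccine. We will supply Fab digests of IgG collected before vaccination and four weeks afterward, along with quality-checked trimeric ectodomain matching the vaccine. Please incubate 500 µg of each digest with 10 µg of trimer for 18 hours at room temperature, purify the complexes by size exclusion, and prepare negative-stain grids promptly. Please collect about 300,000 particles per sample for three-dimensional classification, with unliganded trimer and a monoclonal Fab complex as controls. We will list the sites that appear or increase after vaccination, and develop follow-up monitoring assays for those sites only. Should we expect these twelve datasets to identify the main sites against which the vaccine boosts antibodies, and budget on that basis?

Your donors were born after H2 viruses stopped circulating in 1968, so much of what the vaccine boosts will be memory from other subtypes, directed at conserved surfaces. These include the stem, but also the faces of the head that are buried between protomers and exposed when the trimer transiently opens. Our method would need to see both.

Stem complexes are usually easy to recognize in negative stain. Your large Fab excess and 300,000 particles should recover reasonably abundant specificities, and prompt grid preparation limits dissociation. Is that enough for antibodies originally selected on another subtype? A memory B cell grips the vaccine with many receptors at once, so weak binding to H2 can recall it. Our Fabs must hold on singly after the column removes the excess. At a dissociation rate of 0.001 per second, only about 17% of complexes survive half an hour. A strongly boosted site could therefore be missing from the H2 maps, yet visible on the strain that primed it. Direct evidence for such misses is thin, and I cannot say how often they occur.

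I would not budget on twelve datasets alone. Your donors probably met H1 in childhood, so add a seasonal H1 trimer from 1977–1986 and another from around 1999. We would map both time points on each antigen separately, because the strains look alike in negative stain and only the baseline distinguishes boosting from old immunity. That makes 36 datasets, with 1.5 mg of each digest.

Combine the sites that increase on any antigen, and confirm those seen only on H1 by competition on paired sera. Buried faces may still escape imaging, so treat unseen sites as undetected when choosing your monitoring assays.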